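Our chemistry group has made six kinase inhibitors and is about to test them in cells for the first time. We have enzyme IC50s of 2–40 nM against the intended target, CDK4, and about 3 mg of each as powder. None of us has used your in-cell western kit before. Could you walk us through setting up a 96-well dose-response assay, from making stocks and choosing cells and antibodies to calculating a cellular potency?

Measure phospho-RB loss in MCF-7 cells, with palbociclib as a positive control.

1. Make 10 mM DMSO stocks (µL needed = mg × 100,000/molecular weight) and freeze aliquots.
2. Seed 10,000 cells per well overnight in black, clear-bottomed plates.
3. Treat for 24 hours with ten threefold dilutions from 10 µM, in triplicate, at 0.1% DMSO. Include vehicle and no-primary wells.
4. Fix in 4% formaldehyde for 20 minutes, permeabilise with 0.1% Triton and block for an hour.
5. Incubate with anti-phospho-RB Ser807/811 (try 1:500) overnight at 4°C.
6. Wash, add infrared secondary and cell stain for an hour, wash and scan.
7. Subtract background, normalise to cell stain, and scale between vehicle and 1 µM palbociclib. Fit four-parameter curves across three experiments.

Expect cellular IC50s above your enzyme values. Micromolar doses may also inhibit CDK1 or CDK2 and hold cells in G2/M. If the signal rebounds there, fit only the descending part, and check DNA content and CDK selectivity.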